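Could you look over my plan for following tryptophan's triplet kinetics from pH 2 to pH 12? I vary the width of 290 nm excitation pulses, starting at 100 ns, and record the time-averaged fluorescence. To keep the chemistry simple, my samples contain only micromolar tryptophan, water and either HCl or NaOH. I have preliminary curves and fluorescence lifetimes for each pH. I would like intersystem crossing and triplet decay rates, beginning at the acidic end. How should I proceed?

The most important change is to put buffer in every sample. Near pH 2 with HCl alone, fluorescence dips briefly and then increases from about 0.5 to 10 µs. That overlaps the triplet decay at 1–3 µs, so you could wrongly conclude that acid removes the triplet. The likely reason is that excitation lowers the carboxyl pKa and creates extra bright zwitterions, which return to equilibrium slowly. Buffer evidently speeds their return, even well outside its normal working range.

1. Make 2–10 µM tryptophan in 40 mM HEPES, which takes 0.477 g per 50 mL. Set the pH before bringing it to volume. You can substitute 40 mM Tris, though it is less certain at high irradiance. Keep the buffer throughout your range, since unbuffered neutral and alkaline samples have smaller distortions of unknown cause.

2. At pH 2 and your strongest illumination, measure several buffer concentrations spanning 0–40 mM. Continue only when the upturn has gone and added buffer no longer alters the shape. A curve can fall throughout and still be distorted.

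3. Collect data at a duty cycle near 1% and several irradiances across roughly 5–90 kW/cm². Include an oxygen-free sample for a larger triplet signal.

4. At each pH, fit the irradiances jointly with a triplet, a radical relaxing in 60–100 µs and a slower dark state. Below saturation, use b = σΦ·τ·kisc, where b is the triplet build-up rate, σΦ the excitation rate, τ the fluorescence lifetime and kisc the intersystem crossing rate. For decay rate kt, the triplet term relaxes at b + kt with amplitude b/(b + kt).

5. Enter your own lifetime for each pH. Carrying 3 ns over into acid can leave kisc three times too low.

6. Check your neutral sample. Expect kisc around 28 µs⁻¹, with kt around 0.74 µs⁻¹ in air and 0.09 µs⁻¹ without oxygen. These figures are only a guide in acid, where they lack independent confirmation. Your shortest pulses will also miss a protonated triplet that lasts about 26 ns.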